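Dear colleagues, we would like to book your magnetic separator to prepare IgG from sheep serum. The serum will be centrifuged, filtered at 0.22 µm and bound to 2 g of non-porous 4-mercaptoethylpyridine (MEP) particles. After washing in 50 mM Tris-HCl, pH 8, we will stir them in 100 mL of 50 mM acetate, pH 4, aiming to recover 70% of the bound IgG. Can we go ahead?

Clots and debris are the first concern with most serum bookings, but your filtration takes care of those.

What caught our attention is that a recipe meant for continuous flow is being applied once, to a thick slurry. A packed bed receives new eluent for as long as it needs. A stirred vessel gets one allowance, and liberated protein remains in contact with all the surface that it just left, so much of it may never be collected.

Your volumes give 20 mg/mL of particles. With rabbit antibody at that concentration, your eluent can release below 20%. For sheep IgG this is only a suspicion, particularly as laboratories disagree about the effect, but you could get a reassuringly clean eluate that falls far short of your target.

In the rabbit system, stronger acetate can accomplish more than a pH below 4. Release reaches about 75% in 0.5 M, probably because of some combination of buffering and ionic strength, while purity slips from over 90% to about three quarters.

Please run a small trial before booking. Mix 20 mg portions of loaded particles for ten minutes in 1 mL of 0.05, 0.1, 0.5 and 1 M acetate, all at pH 4. Assay sheep IgG in the feed, unbound fraction, washes and eluates, and inspect albumin on a gel. Bring us the weakest buffer that reaches 70%. If 0.5 M narrowly misses, add a second elution before resorting to 1 M, whose eluates can be dirtier and may precipitate after freezing and thawing.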